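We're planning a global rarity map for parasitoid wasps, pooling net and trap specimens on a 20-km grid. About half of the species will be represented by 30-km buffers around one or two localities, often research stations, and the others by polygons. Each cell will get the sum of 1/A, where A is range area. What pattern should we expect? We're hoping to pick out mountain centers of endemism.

Your species differ in how much is known about them, and that feeds directly into the number you'll rank. A method with an extra input like this tends to pick out whatever shares it, however convincing the output looks. Protein trees offer a loose parallel: slowly evolving sequences can appear as a well-supported family, probably just because the faster ones cluster elsewhere.

A wasp caught once will be assigned 2,827 km², however widely it lives, and all its inflated weight will land around the trap. Judging from ants, I'd expect a rash of small round peaks at research stations, some outranking your mountains. Overlaying record density should help show whether wasps behave the same way.

To keep those stations from passing as centers, damp the weights over areas much greater than a buffer. Try 1/(A + c) with c = 60,000 km², about twenty times the buffer's area. It is only a starting value from ant maps, so run 0, 5,000, 15,000, 30,000 and 120,000 km² too. Use the smallest c at which the station dots largely fade and your best-documented small mountain centers survive.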